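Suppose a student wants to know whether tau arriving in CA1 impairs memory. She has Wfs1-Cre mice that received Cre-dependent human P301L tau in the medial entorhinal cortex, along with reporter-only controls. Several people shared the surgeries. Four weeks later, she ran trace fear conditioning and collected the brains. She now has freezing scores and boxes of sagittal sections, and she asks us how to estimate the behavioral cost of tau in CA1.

The usual approach is to compare all tau mice with controls and attribute any deficit to CA1, but that assumes the driver fixes where tau goes. Depth matters too. At AP −4.85 and ML +3.45 mm, DV −3.3 gives CA1-selective spread, while DV −3.7 gives dentate spread with weaker CA1 labeling. Her tau group could contain two different manipulations.

So what should she do? She starts with her protocol. Those expectations hold four weeks after 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. Other ages, volumes or serotypes need recalibration. The evidence is thin and establishes no sharp boundary, so she should also inject spare mice with a Cre-dependent reporter at each depth, co-stain for Wfs1 and reelin, and look for terminals in CA1 stratum lacunosum or the dentate molecular layer.

Now comes the step that matters most. Without seeing hippocampal staining or freezing scores, she maps the center and ventral extent of every injection and calls it dorsal or ventral. Those groups stay separate.

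Next she measures both subfields, from about 0.9 to 3.2 mm lateral. She counts somata with at least twice the human tau signal of negative neurons in the same image, divides by subfield area, and subtracts dentate density from CA1 density for each mouse. She expects positive values dorsally and, less confidently, negative ones ventrally.

Did that tau really transfer? CA1 expresses Wfs1 too, so she checks there for transgene RNA by in situ hybridization. In extra mice collected at one week, tau should still be largely entorhinal.

Only then does she open the freezing scores. Dorsal animals, compared with similarly placed controls, address her CA1 question, though they also carry entorhinal tau. A deficit in ventral animals could just as well involve the dentate.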